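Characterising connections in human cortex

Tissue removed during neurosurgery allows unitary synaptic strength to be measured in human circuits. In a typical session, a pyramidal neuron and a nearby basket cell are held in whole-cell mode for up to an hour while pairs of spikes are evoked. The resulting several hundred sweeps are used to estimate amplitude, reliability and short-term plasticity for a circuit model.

Before pooling sweeps, establish whether recording changes the synapse. In rat layer 5A, dialysing a pyramidal cell appears to enhance release onto fast-spiking cells, even with chelator-free solution. Responses roughly double within half an hour, with fewer failures and a lower paired-pulse ratio. The layer 2/3 counterpart is stable, so neither predicts human tissue.

Note both break-in times and stimulate untreated pairs every 7–10 seconds for 50 minutes. Plot five-sweep means relative to the closing ten minutes, and compare early with late failures and paired-pulse ratios. Exclude recordings with access resistance changes above 15%.

If responses drift, these measures alone cannot locate the cause, because postsynaptic changes affect them too. Keep the basket cell for at least 45 minutes, then patch another connected pyramidal neuron. In separate experiments, keep the pyramidal neuron and change the basket cell. The likely source is the cell whose replacement starts the drift again.

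Tabulate early and plateau values, timed from that cell's break-in. The early values are probably the better model parameters.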